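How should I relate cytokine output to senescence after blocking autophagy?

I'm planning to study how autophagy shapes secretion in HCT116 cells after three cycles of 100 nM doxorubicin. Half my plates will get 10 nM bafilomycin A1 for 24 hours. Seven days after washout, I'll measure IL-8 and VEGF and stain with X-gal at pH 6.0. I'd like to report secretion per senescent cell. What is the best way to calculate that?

Best answer: People usually divide by the number of blue cells, but your pulse will push that denominator nearly to zero while enlarged, polyploid cells remain. Pulsed cultures actually contain more p21 and secrete more IL-8 and VEGF per cell. Bafilomycin might lastingly disrupt the lysosomal enzyme, or it might partly release cells from senescence. Neither explanation is settled, and bright LysoTracker fluorescence does not mean the stain has recovered.

Here is what I would do, with step 2 mattering most.

1. Measure DNA content in pulsed and unpulsed cultures by propidium iodide flow cytometry. It detects polyploid cells after staining vanishes. It isn't a proven better senescence marker, since some polyploid cells divide and losing diploid cells also raises their fraction.

2. Stain both cultures for SA-β-gal at washout and seven days later, alongside cell counts and EdU labeling. Follow what happens to the large, EdU-negative cells.

3. If they persist unstained, try scoring individual cells as enlarged, p21-positive and EdU-negative, setting thresholds from untreated cells. Treat this as a working definition whose accuracy is still unknown.

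4. Normalize your ELISAs to total cell number and measure LDH release alongside. The readout is working if unpulsed senescent cultures secrete more than untreated cells. Bafilomycin increases death, so if LDH also rises, the cytokines cannot cleanly distinguish senescence from injury. Delayed regrowth of small cells can lift average secretion too.

If the large, EdU-negative cells still stain, keep SA-β-gal in your definition. If they disappear or take up EdU, investigate death or escape, remembering that polyploid cells can replicate DNA without dividing. If they persist unstained while the unpulsed ones remain blue, drop SA-β-gal as a requirement and report secretion per counted cell, with the arrested fraction beside it.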